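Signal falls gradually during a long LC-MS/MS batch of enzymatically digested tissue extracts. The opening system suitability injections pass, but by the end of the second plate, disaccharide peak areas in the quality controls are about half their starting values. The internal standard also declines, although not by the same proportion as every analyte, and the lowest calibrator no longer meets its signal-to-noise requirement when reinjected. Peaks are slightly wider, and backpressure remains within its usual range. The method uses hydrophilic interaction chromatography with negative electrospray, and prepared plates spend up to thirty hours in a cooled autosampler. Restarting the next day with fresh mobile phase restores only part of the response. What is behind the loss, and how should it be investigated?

The likeliest cause is salt and tissue residue accumulating in the source and on the column. Wider peaks implicate the column even at normal pressure. Mobile phase drift and plate aging come next, and unequal losses mean the internal standard cannot reliably compensate.

Inject fresh neat standard, a fresh QC and an aged QC. If only the aged QC is low, suspect precipitation or degradation, and load smaller, tightly sealed plates. If all are low, infuse standard without the column. Weak response calls for source cleaning, while normal response calls for a 50% aqueous column wash and full re-equilibration, then replacement if widths stay high.

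To prevent recurrence, desalt before digestion, divert salts to waste, extend the gradient wash and renew eluents daily. If you use an amide column and a calcium-containing buffer, free calcium may be degrading the separation. Add EDTA in excess of calcium and magnesium after digestion, and check whether widths and response hold. Rerun samples not bracketed by passing QCs.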